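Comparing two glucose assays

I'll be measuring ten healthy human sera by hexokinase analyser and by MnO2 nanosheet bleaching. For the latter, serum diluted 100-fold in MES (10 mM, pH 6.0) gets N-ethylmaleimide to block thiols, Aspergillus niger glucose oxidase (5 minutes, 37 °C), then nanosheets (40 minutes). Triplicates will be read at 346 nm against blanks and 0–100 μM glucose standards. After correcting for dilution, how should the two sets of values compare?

The two sets should agree closely, at roughly 4–6 mM for fasting donors, with the nanosheet values perhaps a few percent higher.

Dilution brings glucose to about 40–60 μM, in the middle of your standards. Glucose oxidase generates peroxide, which reduces MnO2 and lowers its absorbance. The oxidation need not finish in five minutes, because samples and standards convert about the same fraction. Other serum reductants can also bleach the sheets, but thiols are blocked, and dilution leaves only roughly 3 μM urate and under 1 μM ascorbate. Against about 50 μM glucose, these should add only a small positive bias.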